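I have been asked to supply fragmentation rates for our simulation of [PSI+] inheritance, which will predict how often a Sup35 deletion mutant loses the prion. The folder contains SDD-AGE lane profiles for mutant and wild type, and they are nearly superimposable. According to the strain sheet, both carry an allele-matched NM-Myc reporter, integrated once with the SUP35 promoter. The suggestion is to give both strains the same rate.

If I assign equal rates, every prediction inherits the assumption that these profiles describe the mutant alone. But they come from cells making an extra NM fragment, which can remove a size difference even when expressed this carefully. I could be modelling a defect that the reporter has covered up. This does not happen with all mutants, so I cannot assume a slower rate either.

What I need first is SDD-AGE of the reporter-free pair, with comparable Sup35 levels and detection by anti-Sup35. Those are the profiles to fit. If we want Myc detection, I will ask for matching full-length constructs and use their data only if they reproduce the direction and rough extent of the untagged shift on the same gel.

Size also depends on growth, so I want conversion checked, along with seed recovery after guanidine depletion in reporter-free cells. With conversion unchanged, slower recovery, larger aggregates and more soluble Sup35 would justify lowering the fragmentation rate. Steady-state seed counts could miss that.

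For today, I am leaving the mutant's rate undetermined.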